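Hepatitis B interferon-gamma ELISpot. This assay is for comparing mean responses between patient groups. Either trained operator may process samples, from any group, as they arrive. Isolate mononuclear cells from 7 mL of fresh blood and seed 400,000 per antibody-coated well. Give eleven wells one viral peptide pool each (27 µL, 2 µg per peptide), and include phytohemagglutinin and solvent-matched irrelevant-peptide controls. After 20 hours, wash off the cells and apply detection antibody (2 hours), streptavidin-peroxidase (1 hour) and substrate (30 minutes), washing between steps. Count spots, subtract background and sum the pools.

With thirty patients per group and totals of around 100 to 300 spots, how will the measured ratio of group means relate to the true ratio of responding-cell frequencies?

I start with what ELISpot relies on: viable T cells, antigen-presenting cells, and responders sparse enough to leave separate spots. Fresh mononuclear cells at 400,000 per well provide the cells and the contact between them. Thirteen wells need 5.2 million cells, and 7 mL of blood usually yields roughly 7 to 14 million. Totals of 100 to 300 spots average about 9 to 27 per pool, and even one dominant pool should remain countable.

My main question is whether pipetting, washing or development could distort the comparison. Suppose one operator recovers 20% more spots. If that person handled one group exclusively, a false 20% difference could appear. Here both take samples from any group as they arrive, so the factor should enter both means about equally and cancel. Even a chance split of 60:40 in one group and 40:60 in the other would shift the ratio by only about 4%. Run-to-run scatter of roughly 20% shrinks to about 4% in each mean of thirty, probably well below the uncertainty from real differences between patients.

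I also wonder about background, because hepatitis B responses are often weak and any error in the control is subtracted eleven times. An error of one spot moves a patient's total by eleven. That matters for an individual weak responder, but it largely averages out across a group at these totals, and the matched control accounts for nonspecific effects of solvent and peptide.

I therefore expect the measured ratio to approximate the true ratio of responding-cell frequencies, within sampling error and without substantial systematic inflation or compression. The assay may miss some responders, but a shared detection efficiency cancels. A true twofold difference in cells secreting interferon-gamma to these peptides, per mononuclear cell, should read as about twofold.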